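A census cannot distinguish brisk entry from sluggish exit. Immunologists meet this when they count macrophages in a mouse's inflamed abdominal cavity. A mutant whose cells migrate badly can give an ordinary count, perhaps because fewer cells come and fewer go.

Microscopists meet it in the developing mouse brain, where adjacent sister astrocytes look like fresh divisions. Such pairs remain plentiful once division has almost ceased, probably because older sisters stall side by side instead of moving apart.

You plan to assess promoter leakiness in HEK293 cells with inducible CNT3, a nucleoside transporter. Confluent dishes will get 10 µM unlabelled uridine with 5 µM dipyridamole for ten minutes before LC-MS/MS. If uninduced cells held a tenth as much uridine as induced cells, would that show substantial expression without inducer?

You would be inferring arrival from occupancy, and occupancy rises whenever residents stay longer. Here the residents are uridine molecules, including endogenous ones, and dipyridamole blocks their equilibrative exits, ENT1 and ENT2. It may trap them, although that remains untested, so you could blame a perfectly tight promoter.

That result would not demonstrate leakiness. Dipyridamole itself lifts uninduced uridine almost fourfold, while induced uridine merely doubles. Rerun with 50 nM nitrobenzylthioinosine, with no inhibitor and with dipyridamole, including substrate-free blanks throughout. The first two should bring controls to around a twentieth, and a raised dipyridamole blank would suggest retained endogenous uridine. Gemcitabine controls escape this rise, so pick each substrate's inhibitor by measured ratio.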